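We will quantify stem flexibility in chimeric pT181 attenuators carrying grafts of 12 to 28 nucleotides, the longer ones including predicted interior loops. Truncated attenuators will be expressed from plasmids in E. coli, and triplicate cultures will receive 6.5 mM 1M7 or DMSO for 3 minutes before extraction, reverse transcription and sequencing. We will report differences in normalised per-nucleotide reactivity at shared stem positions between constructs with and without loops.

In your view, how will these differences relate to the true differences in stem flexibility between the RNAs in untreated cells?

The reactivity differences should track the true differences in stem flexibility well in direction and approximate rank, though not on a proportional scale.

1M7 acylates conformationally flexible nucleotides and hydrolyses within a minute or two, giving a brief snapshot with little time for cells to respond. DMSO controls remove background reverse transcription stops, and comparing shared positions holds nucleotide identity constant.

The loop-containing grafts are also longer, but extra paired length should stabilise a stem and leave its reactivity similar or lower, so it is unlikely to mimic loosening by loops. Any structural effect of length would also be a real difference between these RNAs. The comparison is sound as planned.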